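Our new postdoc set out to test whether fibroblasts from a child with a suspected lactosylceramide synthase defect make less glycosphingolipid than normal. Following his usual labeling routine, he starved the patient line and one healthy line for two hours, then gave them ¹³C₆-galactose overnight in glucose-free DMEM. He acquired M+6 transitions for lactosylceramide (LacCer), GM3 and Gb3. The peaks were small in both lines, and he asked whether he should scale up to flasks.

Our review recommended restoring the glucose before growing more cells. He had removed it to protect the tracer from dilution, but labeling is reported to be much stronger in ordinary 25 mM glucose DMEM. Low-glucose DMEM shares the drawback of glucose-free medium. The probable, unproven reason is that fibroblasts burn galactose poorly and need glucose for energy and lipid building blocks, so they lose more in synthesis than they gain in enrichment.

His transitions also overlooked product. Cells convert labeled UDP-galactose to UDP-glucose, which puts label in both hexoses. Even with glucose in tenfold excess, he should expect M+6 alone to undercount labeled LacCer and GM3 more than threefold.

We gave him these instructions for the repeat.

1. Plate the patient line and several healthy lines, which naturally vary, at about 100,000 cells per well in 12-well plates.
2. A day later, change directly to fresh growth medium containing 25 mM glucose and 2.5 mM ¹³C₆-galactose.
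3. Collect every line at 7, 16, 24 and 38 hours. Add internal standards and extract the equivalent of 30–50 µg of protein.
4. Add 6.02 per labeled hexose to each singly charged precursor. Acquire M+6 for hexosylceramide, M+6 and M+12 for LacCer and GM3, and M+6, M+12 and M+18 for Gb3. Labeled amino sugars are a low priority.
5. Total the labeled LacCer, GM3 and Gb3, because LacCer is used up in making the others. Compare lines at equal times, and call the result relative incorporation unless precursor enrichment is measured.
6. Verify that the total climbs and that M+12 leads in LacCer and GM3. Confirm any deficit with a one- to two-hour ³H-sphingosine pulse.

We added that the advice on glucose has only qualitative support. He can test it over 24 hours at 0, 5 and 25 mM with equal tracer, examining both labeled fraction and amount per milligram of protein. The restricted samples will probably be faint and should not be diluted beforehand.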